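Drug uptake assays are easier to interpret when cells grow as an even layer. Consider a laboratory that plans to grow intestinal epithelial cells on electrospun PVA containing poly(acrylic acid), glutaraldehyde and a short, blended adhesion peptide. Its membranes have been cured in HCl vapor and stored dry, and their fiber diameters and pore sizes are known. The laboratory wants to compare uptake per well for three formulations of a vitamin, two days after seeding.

The comparison depends on cells staying spread and attached, and that depends on the membrane's first soak. Ordinary washing in water or medium extracts the peptide. Cells then aggregate or come away during rinses, so apparent differences in uptake may reflect cell loss or poor access to the inside of clumps.

To retain the peptide, immerse the dry, cured membranes in corrosive 1 M NaOH for 12 hours at room temperature before any wash. Exchange with medium until the pH remains at the fresh value. Mount the membranes, irradiate them with UV for 12 hours, and equilibrate them in medium for 6 hours at 37 °C before seeding.

Qualify each batch before dosing. Several hours after seeding, shake spare wells at 50 rpm for 10 minutes and compare the attached fraction with that on NaOH-treated, peptide-free membranes. Confirm that layers have formed by the assay day, and normalize uptake to cell number. Proliferation is a poor qualification test because it barely separates these surfaces. Retention over weeks is untested, so verify it before attempting long differentiation cultures.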